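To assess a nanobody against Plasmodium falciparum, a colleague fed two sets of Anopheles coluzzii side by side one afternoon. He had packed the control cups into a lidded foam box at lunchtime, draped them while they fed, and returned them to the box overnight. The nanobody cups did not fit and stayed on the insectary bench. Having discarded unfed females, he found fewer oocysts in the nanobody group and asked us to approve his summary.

We should ask for a repeat. His controls spent the hours around the meal in darkness, which can itself raise oocyst prevalence and intensity. An inactive nanobody could thus appear to block. Feeding side by side and keeping engorged females cannot be trusted to cancel this, since it occurs with similar meal sizes. Next time, every cup should get three hours of darkness before feeding, foil during it, and about 18 hours in an opaque container before normal lighting resumes. Only then will a difference speak for the nanobody.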